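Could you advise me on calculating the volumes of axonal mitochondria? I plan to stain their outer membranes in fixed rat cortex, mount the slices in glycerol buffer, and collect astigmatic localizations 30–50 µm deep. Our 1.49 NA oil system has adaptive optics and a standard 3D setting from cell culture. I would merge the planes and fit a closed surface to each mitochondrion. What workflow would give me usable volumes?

Every height in your point cloud comes from the difference between a spot's x and y widths. That deep in glycerol-mounted cortex, your culture setting loses this signal even with adaptive optics. Planes will not stitch, and surface fitting cannot recover the missing heights.

Good volumes therefore start at acquisition. Simulate the point spread function for your optics at each depth, and find the amplitude that holds the width-difference calibration curve constant. Apply that progressively stronger astigmatism on top of the adaptive correction. Then merge the planes and fit your surfaces.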